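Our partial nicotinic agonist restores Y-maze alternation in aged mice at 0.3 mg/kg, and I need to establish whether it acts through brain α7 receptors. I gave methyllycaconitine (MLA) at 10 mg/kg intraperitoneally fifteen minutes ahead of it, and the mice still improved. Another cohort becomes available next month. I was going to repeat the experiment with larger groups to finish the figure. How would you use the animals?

Systemic MLA reaches brain α7 poorly, and your dose may leave upwards of 80% unblocked. Your result is therefore inconclusive at any group size. Spend the cohort on a blocker with demonstrated coverage, such as NS-6740, which can approach full occupancy at 10 mg/kg subcutaneously. Published experience is inconsistent, so first compare specific α7 radioligand binding in forebrains from about four treated and four vehicle mice. If treatment removes nearly all binding, rerun the maze with it, including blocker-only and known-agonist controls. Only then would continued improvement count against α7.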